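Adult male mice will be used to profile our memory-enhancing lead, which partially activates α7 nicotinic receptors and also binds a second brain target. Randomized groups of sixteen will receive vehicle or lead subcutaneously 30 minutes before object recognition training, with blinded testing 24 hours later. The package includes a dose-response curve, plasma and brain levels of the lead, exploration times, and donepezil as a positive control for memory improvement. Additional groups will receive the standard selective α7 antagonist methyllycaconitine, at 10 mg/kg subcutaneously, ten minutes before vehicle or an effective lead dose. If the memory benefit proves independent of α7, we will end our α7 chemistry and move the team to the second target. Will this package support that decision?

The result that would end the α7 chemistry is a memory benefit that survives methyllycaconitine, so I need to consider how that could happen with a lead that really works through α7.

Altered exploration or scoring bias could mimic better memory, but exploration times, randomization and blinding cover those, and donepezil checks assay sensitivity. Methyllycaconitine can also inhibit other nicotinic receptors at higher concentrations. That would tend to remove the benefit and wrongly keep the chemistry alive, so it is unlikely to trigger abandonment.

Incomplete blockade matters more. Ten milligrams per kilogram sounds generous, but methyllycaconitine is a large, competitive antagonist that enters the brain poorly and clears quickly, though results on whether this leaves the block incomplete are mixed across labs. It is given forty minutes before training, and consolidation continues for hours afterward, when the lead may still be present. The package measures brain levels of the lead only, and nothing demonstrates that the antagonist blocks a known α7 effect in these mice.

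Would a small unblocked fraction be enough? It could be, because α7 agonists can improve memory at low receptor occupancy, while higher exposure desensitizes the receptors. Reducing effective exposure on such a bell-shaped curve may leave the benefit intact. Moreover, low concentrations of methyllycaconitine can themselves enhance α7 responses and memory, so a fading block could even help consolidation. The antagonist-only group might expose that enhancement, but the combination would then be uninterpretable. If that group instead matched vehicle, it would not prove blockade, particularly when controls have largely forgotten by 24 hours. Preserved memory therefore fits either target.

As it stands, the package will not support ending the α7 program. I am confident of that gap, though I cannot say how likely the block is to fail. Before moving the team, test the effective dose in α7 knockout mice and wild-type littermates, retaining donepezil to show that the knockouts can display improvement. Treat the benefit as independent of α7 only if it persists at comparable size without the receptor.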